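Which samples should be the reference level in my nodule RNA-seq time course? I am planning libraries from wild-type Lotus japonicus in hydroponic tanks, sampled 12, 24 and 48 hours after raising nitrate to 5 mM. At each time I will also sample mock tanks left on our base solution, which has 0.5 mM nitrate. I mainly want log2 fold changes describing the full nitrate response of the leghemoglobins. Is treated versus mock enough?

For the full response, you need mock tanks with no nitrate. Your base solution permits nodulation, yet a couple of days at that concentration can cut leghemoglobin mRNAs by something like half, depending on the gene. Sequencing compares against whatever baseline you supply, just as qPCR does, and extra depth cannot recover the missing difference.

If the base solution removes a fraction f, and the treated endpoint is unchanged, your log2 fold change moves toward zero by −log2(1 − f). Losing half costs a whole log2 unit, enough to push a gene below your cutoff.

Run the tanks nitrogen-free once you inoculate. Then assign replicate tanks to no addition, 0.5 mM KNO₃, 5 mM KNO₃ or 5 mM KCl. Keep your time-matched sampling and make the no-addition tanks your reference level. Check that reads from untranslated regions distinguish Lb1 from Lb2, whose coding regions are almost identical.

I would not assume that the two-day size holds at 12 hours or after weeks of exposure. Your low-dose series will test the former, and tanks kept permanently on base solution would test the latter.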